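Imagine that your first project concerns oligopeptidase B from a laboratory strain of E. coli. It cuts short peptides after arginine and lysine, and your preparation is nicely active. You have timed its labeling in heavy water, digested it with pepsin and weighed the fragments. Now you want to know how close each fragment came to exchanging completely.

You would normally get that ceiling by soaking the protein in deuterated 6 M guanidine. But molecules that unfold early may be eaten by those still working, despite their taste for short substrates. Your arginine and lysine fragments could vanish. So make two tubes, and block the active site in one before adding guanidine. Read vulnerable fragments from that tube. Why keep the other? A covalent blocker can hide the catalytic fragment, which may survive untreated. The evidence comes from just one enzyme, so see whether blocking yours brings missing fragments back.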